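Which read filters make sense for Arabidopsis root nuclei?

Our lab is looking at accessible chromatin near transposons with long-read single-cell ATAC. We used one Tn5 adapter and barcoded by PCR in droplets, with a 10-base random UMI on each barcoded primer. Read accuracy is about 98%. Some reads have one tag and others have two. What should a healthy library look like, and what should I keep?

Expect the same UMI at both ends of most two-tag reads, and keep those reads. If you assumed separate priming events, you would predict about one match per million, or 4^(−10), and might throw away half your usable data as suspicious.

The likely explanation is self-copying. Your single adapter leaves complementary sequences at the ends of each strand. When they anneal, a 3′ end that lacks a tag can be extended across that strand's own barcode and UMI. Tagging by a second primer produces the less common reads with different UMIs.

About four matches in five is a reasonable first guess. The evidence is limited to mammalian cells on one device, with the mechanism deduced from reads. Plants should behave similarly because the adapter design is what matters, but fragment length, primer concentration and cycling may change the ratio.

Here is how to measure it and filter.

1. Extract the tags and reverse-complement the far one. Use each cell barcode to check the other, and quarantine incompatible pairs as potential chimeras.
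2. Plot the UMI edit distance per read. You should see a spike at zero, an error shoulder and a smaller mound farther out.
3. Repeat with UMIs shuffled within cells. The mound should look like this control, and the spike should tower over it. Draw your cutoff between them, letting few shuffled pairs through. Allow mismatches, because only (1−0.02)^20, or about two thirds, of true copies will read identically.
4. Save the matched, unmatched and one-tag reads. Let the UMIs repair each other's errors only within matched reads.
5. Collapse duplicates on cell barcode plus insertion coordinates. Tally UMIs in each group before relying on them, as a fragment may be primed repeatedly.

Also confirm that matched reads contain many different UMIs and cover their insert once. A read that continues into the insert's reverse complement really is an artifact. If the spike is missing, debug tag orientation and extraction before blaming the prep.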